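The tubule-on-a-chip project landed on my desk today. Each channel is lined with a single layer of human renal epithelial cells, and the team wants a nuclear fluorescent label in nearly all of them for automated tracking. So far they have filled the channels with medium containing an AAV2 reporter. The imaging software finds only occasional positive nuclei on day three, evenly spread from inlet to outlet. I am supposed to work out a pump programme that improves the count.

These cells already touch the medium, and the inlet looks no better than the outlet, so I doubt that pumping is the main limit. This is still a renal monolayer, where AAV2 usually misses most cells and AAV6 can reach nearly all of them. I will try AAV6 before changing the flow. AAV9 would probably do worse than what we have.

I need three sets of channels, for AAV6, AAV2 and medium alone, with the reporter cassette held constant. I will sacrifice one channel for counting. That count times 100,000 vector genomes per cell, divided by genomes per mL of stock, tells me how many mL to mix into the medium.

At 72 hours I will score labelled nuclei among all live cells, thresholding on the medium-only channels. I have little evidence for how AAV6 behaves in this device, so those counts will decide. Afterwards I will find the lowest dose that supports tracking, and check that viability and injury markers match the untreated channels.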